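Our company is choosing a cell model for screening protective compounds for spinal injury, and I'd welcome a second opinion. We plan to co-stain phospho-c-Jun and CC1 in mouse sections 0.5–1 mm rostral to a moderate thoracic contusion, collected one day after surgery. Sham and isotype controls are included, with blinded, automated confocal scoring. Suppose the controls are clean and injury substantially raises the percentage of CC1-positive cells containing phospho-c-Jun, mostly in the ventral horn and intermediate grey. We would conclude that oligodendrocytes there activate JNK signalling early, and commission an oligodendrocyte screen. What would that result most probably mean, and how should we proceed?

The conclusion depends on CC1 still identifying oligodendrocytes in freshly injured grey matter. At 0.5 to 1 mm from a mouse contusion, I am within about an impactor tip's width of the centre. By one day, many local oligodendrocytes may be dead, while surviving motor neurons and interneurons have suffered axonal damage, a strong trigger for c-Jun phosphorylation within hours. A signal concentrated in ventral horn and intermediate grey fits those neurons well. If oligodendrocytes were responding generally, I would expect plenty in the damaged white matter too.

Could neurons be scored as CC1-positive? CC1 was raised against APC but recognises Quaking 7, an RNA-binding protein, and its selectivity in healthy cord need not survive injury. Stressed neurons might acquire staining, and reactive astrocytes can also label. Geometry adds another route, since an oligodendrocyte about 8 µm across can sit against a neuron of 20 to 40 µm. Confocal sections around a micron thick should mostly separate their nuclei, though, so I worry more about which cells carry the label. If injury halved 100 true oligodendrocytes and just 15 activated neurons became CC1-positive, the score would reach 23 percent without any oligodendrocyte responding.

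The controls would not catch this. Shams lack injury-induced staining, isotypes do not test the identity of an antigen-bearing cell, and blinded software would faithfully repeat the misclassification. Phospho-c-Jun is also an indirect measure of JNK, but that matters less for choosing a cell type.

I think the result would more likely than not reflect injured neurons being counted as CC1-positive, although I cannot exclude an oligodendrocyte contribution. I would hold the commission and restain adjacent sections for phospho-c-Jun and CC1 together with Sox10 and NeuN, requiring positive Sox10 identification because injured neurons can lose NeuN. Fund the oligodendrocyte screen only if the increase persists in Sox10-positive cells, and choose a spinal neuron model if it maps to neurons.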